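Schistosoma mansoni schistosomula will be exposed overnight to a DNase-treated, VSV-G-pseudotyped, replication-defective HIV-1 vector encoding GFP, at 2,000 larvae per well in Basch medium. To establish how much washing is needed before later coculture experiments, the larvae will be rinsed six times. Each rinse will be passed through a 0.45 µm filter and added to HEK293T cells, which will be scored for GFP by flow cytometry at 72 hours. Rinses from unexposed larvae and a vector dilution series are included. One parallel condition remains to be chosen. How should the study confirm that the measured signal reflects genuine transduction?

Green HEK293T cells need not have been transduced. Vector preparations carry GFP protein made by the producer cells, both in particles and in VSV-G-coated vesicles, and these pass a 0.45 µm filter and enter cells. Three days of division and turnover should greatly reduce that signal, but even a faint remainder could matter near the detection limit. The useful parallel is therefore one that preserves entry while preventing new expression from the vector genome.

Residual plasmid is a weaker candidate, given the DNase treatment and the inefficiency of unaided DNA uptake. Fluorescent material from larvae or Basch medium is covered by the unexposed rinses, and filtration excludes the larvae themselves. Neither source depends on reverse transcription, so inhibiting that step distinguishes both, along with transferred protein, from true transduction.

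Other ways of disabling the vector discriminate less well. Heating destroys VSV-G fusion activity and would remove protein delivery together with transduction, making an artefact look genuine. An integrase inhibitor leaves unintegrated vector DNA that can still express GFP at 72 hours. Nevirapine acts directly on HIV-1 reverse transcriptase, needs no cellular activation and leaves entry untouched. Standard packaging constructs encode a susceptible enzyme.

The parasite could complicate this logic if its own retroelements supplied a resistant reverse transcriptase, or if the drug altered vector release. However, the vector copies its genome using enzyme packaged within its own core, and larval enzymes have no plausible route into that process. Treating only the indicator cells also leaves the larvae and their washing unchanged.

Each filtered rinse, and the vector dilution series, will accordingly be split between HEK293T cells given vehicle and cells given 10 µM nevirapine, starting about an hour beforehand and maintained until harvest. GFP that falls to the unexposed-rinse background with the drug will be scored as genuine transduction, and any resistant remainder excluded. This single condition can be relied on with high confidence to settle the question.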